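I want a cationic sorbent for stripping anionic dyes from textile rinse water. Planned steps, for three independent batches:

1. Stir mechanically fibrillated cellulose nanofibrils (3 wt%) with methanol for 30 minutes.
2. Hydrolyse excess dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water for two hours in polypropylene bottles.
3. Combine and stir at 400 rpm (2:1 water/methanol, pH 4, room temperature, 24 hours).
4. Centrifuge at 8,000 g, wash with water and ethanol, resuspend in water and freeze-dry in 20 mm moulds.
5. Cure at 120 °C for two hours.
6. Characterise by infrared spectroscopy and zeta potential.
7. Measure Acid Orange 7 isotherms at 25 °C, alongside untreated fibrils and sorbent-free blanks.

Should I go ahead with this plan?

Dye uptake will depend on how much quaternary ammonium silane stays attached to the fibrils. Some self-condensation during hydrolysis is likely, but you have excess reagent, and pH 4 favours reasonably persistent silanols during adsorption. Polypropylene avoids losses to glass. The octadecyl chains could slow wetting, although the charged groups should help, and cellulose should tolerate two hours at 120 °C.

The more serious risk is washing before curing. In watery methanol at room temperature, the silane mainly adsorbs through hydrogen bonding, electrostatic attraction and association of its alkyl chains. Anchoring through bonds to cellulose and a crosslinked siloxane network develops largely during drying and heating. Ethanol is a good solvent for this silane and its small oligomers, so step 4 could remove much of the coating before step 5 fixes it. Mechanically fibrillated cellulose has relatively few anionic sites to hold it through that wash.

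Your characterisation might not make the loss obvious. A small residue could still give alkyl infrared bands and shift the zeta potential, while providing little capacity for Acid Orange 7. You could then conclude that the material is inherently a weak sorbent. Washing is still necessary, however, because loose cationic silane could leach out and precipitate the dye, mimicking sorption in a way that sorbent-free blanks would not reveal.

I would go ahead with one change: move the water and ethanol washes to after the cure. Centrifuge, discard the methanolic supernatant, resuspend in enough water for the sample to freeze properly, freeze-dry and cure. Then wash until the rinses no longer foam, and dry again before characterisation. I am fairly confident that the original order risks low, variable loading, though I cannot say how much silane would survive it.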